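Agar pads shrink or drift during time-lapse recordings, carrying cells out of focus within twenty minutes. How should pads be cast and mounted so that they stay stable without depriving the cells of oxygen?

The usual cause is evaporation, followed by temperature changes, so enclose the pad with an air reservoir and let it equilibrate before recording.

Cast 1.5% agarose in your imaging medium, about 0.5 to 1 mm thick. Stack two or three adhesive Gene Frames on a slide, or use a silicone spacer, fill with molten agarose and press a second slide on top. Let it set for 20 to 30 minutes, then slide the top off sideways. Cut away most of the gel, leaving squares or strips 3 to 5 mm wide surrounded by air. Add about 1 µl of dilute cells and wait just until the liquid disappears, since a wet film lets both cells and pad slide. Lower a No. 1.5 coverslip so that it touches the pad without squashing it, and seal any gaps with VALAP. Avoid nail varnish, whose solvents can harm cells.

Image within about a millimetre of an air channel, where oxygen supply is best. For dense samples or overnight runs, put the cells under a 2 to 3 mm slab in a glass-bottom dish, add wet tissue around the rim and seal the lid with Parafilm. If cells still slow down away from the edges, switch to a gas-permeable polymer-bottom dish, checking that it tolerates your immersion oil.

Warm the microscope enclosure for at least two hours, and give the mounted sample 15 to 30 minutes on the stage. With a stage-top incubator, heat any oil objective too, because it draws heat from the sample. Use hardware autofocus if available.

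If drift persists, record beads stuck to a bare coverslip for twenty minutes. If they drift too, check temperature, draughts and the slide clamp. If they hold still, look for a leaking seal or excess liquid under the pad. Keep spare pads in a humid box and use them the same day.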